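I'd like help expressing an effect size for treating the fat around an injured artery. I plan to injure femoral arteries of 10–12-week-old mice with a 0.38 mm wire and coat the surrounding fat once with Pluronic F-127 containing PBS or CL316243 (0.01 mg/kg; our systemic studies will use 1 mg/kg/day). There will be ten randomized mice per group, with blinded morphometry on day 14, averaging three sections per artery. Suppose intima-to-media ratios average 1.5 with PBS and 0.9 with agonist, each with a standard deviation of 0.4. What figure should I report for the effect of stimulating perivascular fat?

The difference in intima-to-media ratio is 1.5 − 0.9 = 0.6, or 40% of the control mean. With ten mice per group and each mouse's three sections averaged to one value, the standard error is 0.4 × √(2/10), or about 0.18. Using 18 degrees of freedom, the 95% confidence interval is 0.22 to 0.98.

Attributing this to the surrounding fat raises the question of whether drug leaving the gel could stimulate fat elsewhere. Some will be absorbed, but the whole application is only about 0.25 µg in a 25 g mouse. That is one hundredth of a single day's systemic dose, and about 1/1,400 of a 14-day course. Even complete escape would give a small, brief exposure, very unlikely to explain this much change in a lesion that develops over two weeks. The local interpretation is reasonable.

Report that perivascular CL316243 reduced the day-14 intima-to-media ratio by 40% relative to vehicle gel, an absolute reduction of 0.60 (95% CI 0.22 to 0.98; Cohen's d = 1.5).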